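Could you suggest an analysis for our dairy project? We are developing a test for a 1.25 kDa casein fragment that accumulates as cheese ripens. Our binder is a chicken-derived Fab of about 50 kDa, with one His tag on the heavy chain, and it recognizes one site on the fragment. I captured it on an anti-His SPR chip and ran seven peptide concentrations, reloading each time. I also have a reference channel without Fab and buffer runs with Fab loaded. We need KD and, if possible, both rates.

Hold off on the software's global 1:1 fit until you have examined the curve shapes. Antigen binding can apparently release a Fab held by one His tag. Your buffer runs lack antigen and cannot correct that, and a 1% Fab loss would erase about 40% of your maximum peptide signal.

1. Subtract the reference and the Fab-loaded buffer runs. Look for a decline during injection or tails below zero that deepen with concentration, and check that peptide sticking to the reference is not responsible. If both features are absent, use the global fit.

2. Otherwise, export the curves and split the phases. A global model would read the early plateau as binding kinetics and force the tails toward zero, distorting ka and probably overstating kd.

3. Keep each association only as far as its plateau, discarding the decline. Fit R = Req × (1 − exp(−kobs × t)).

4. Fit kobs = ka × C + intercept, with C in molar units, to obtain ka.

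5. Fit each dissociation to R = A × exp(−kd × t) + offset, with time zero at the end of injection. Leave the offset free to fall below zero, since the surface now holds less Fab. Divide kd by ka to get KD.

6. If the rates are too fast to measure, use the plateau heights before any decline in Req = Rmax × C/(KD + C), and quote KD alone.

7. Verify that kobs is linear in C, that the intercept agrees with kd, and that kd does not increase with C. Refit with shifted windows and without your highest concentration.

The cause is not established, and a constant offset only approximates continuing loss, so bias may remain. Unstable estimates or curved residuals mean you should rerun with a firmer attachment, such as biotin capture. Record all exclusions, the format and the capture method. If your cheese test will use a full-length antibody, measure that version too.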